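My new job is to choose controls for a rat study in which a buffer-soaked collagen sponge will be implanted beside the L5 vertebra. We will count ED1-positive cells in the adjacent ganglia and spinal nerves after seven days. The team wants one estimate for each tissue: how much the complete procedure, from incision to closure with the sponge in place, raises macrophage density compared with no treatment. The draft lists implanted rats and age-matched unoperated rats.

The usual comparison is implanted against unoperated animals, and its weakness is that it merges the operation with the implant. That would matter if we meant to blame the macrophages on surgery or call the sponge inert. A buffer-soaked collagen sponge at this site does add macrophages beyond surgery alone, and separating its share takes a surgery-only group.

Here, though, the team wants the effect of the complete procedure against no treatment. Whatever the sponge adds belongs in that total. Unoperated rats represent exactly the alternative they care about, whereas subtracting a surgery-only value would remove part of the answer.

I will allocate rats at random, house them alike and collect both groups together on day 7. I will count ED1-positive cells per area in evenly spaced sections under coded labels, keeping ganglion and nerve separate and averaging within each rat. The difference between group means, with its confidence interval, will be reported as the response to the whole implantation procedure.

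I am approving the two groups in the draft.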